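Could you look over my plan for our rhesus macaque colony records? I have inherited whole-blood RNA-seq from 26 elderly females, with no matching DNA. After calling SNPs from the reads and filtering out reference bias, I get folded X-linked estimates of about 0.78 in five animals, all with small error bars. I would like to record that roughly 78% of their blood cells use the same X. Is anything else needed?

Yes, each monkey needs an internal control. A library can be imbalanced across the genome, possibly through mixed material, and still give a precise X estimate after bias filtering.

Take the two macaque autosomes that best match the X in size. In all 26 animals, put them through the same variant calling, filters and folded fit. Expect 0.50–0.60, but verify that baseline in your colony. Set aside any female scoring at least 0.60 on either chromosome. Record an approximate cell percentage only when both are lower. Until then, write "X-linked allelic imbalance."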